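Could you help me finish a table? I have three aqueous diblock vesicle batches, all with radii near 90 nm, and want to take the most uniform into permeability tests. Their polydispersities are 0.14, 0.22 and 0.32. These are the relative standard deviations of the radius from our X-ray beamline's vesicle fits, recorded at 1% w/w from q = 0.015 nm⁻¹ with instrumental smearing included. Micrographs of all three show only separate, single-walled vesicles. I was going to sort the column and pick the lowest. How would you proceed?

Sort the column and take the batch at 0.14, as you intended.

Choosing the lowest polydispersity goes wrong when the number is the index from dynamic light scattering. That index is extracted from slight curvature in an intensity-weighted decay, so a few aggregates can raise it while small particles barely register. Similar batches can then come out in the wrong order. Your numbers are radius spreads fitted to X-ray scattering, which are the very quantity you want to compare.

The supporting details are also in place. For a radius R of 90 nm, the first minimum lies near π/R, or 0.035 nm⁻¹, comfortably within your range. Smearing was modeled, so it is not being counted as size variation. Your micrographs address the possibility of small spheres, which a good fit alone could miss.

You can finish with what you have.

1. Label the column σR/R, the standard deviation of the radius divided by its mean, so that nobody mistakes it for a light scattering index.
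2. Enter the values as 14%, 22% and 32%. They are already relative widths, so do not take square roots.
3. Put each mean radius beside its spread, and state how the fit defines it, for example as the distance to the middle of the membrane.
4. Describe the first batch as relatively narrow, the second as intermediate and the third as broad. These are practical descriptions without sharp boundaries.
5. Give the model, concentration, q range and treatment of smearing in the caption, because fitted widths depend on the model. Mention that microscopy showed only single-walled vesicles.
6. Begin the permeability tests with the first batch.

This decision needs no further sizing measurements.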